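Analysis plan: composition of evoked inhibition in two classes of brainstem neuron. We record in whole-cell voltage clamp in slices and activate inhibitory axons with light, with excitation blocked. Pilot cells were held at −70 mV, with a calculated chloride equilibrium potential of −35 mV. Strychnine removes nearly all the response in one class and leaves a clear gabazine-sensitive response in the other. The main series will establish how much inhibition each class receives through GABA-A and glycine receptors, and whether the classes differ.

The pilot holding potential lies only 35 mV below the calculated ECl, and neither reversal has been measured. Even in a dialysed cell, GABA-A and glycine IPSCs can reverse 10–15 mV apart and up to about 30 mV negative to ECl. Since I = g(V − E), a substantial GABA conductance could pass almost no current at −70 mV. The error may differ between classes, creating or concealing a difference. We will therefore compare slope conductances from both current-voltage relations in every cell.

1. With a caesium internal containing QX-314, we will apply 800 ms steps from −105 to +15 mV in randomized 10 mV increments, flashing at 600 ms. We will collect four repeats, with 10 seconds between trials.
2. We will repeat this in strychnine, then add gabazine to confirm complete block.
3. We will subtract a cubic fitted to the surrounding baseline, excluding about 100 ms of response, and average the current 4–20 ms after flash onset.
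4. Voltage will be corrected as V = command − junction potential − total current × uncompensated series resistance.
5. We will fit splines to allow for rectification. The strychnine curve gives GABA, and control minus strychnine at matched corrected voltages gives glycine.
6. Zero crossings will give the reversals, and slopes at −60 mV the conductances. The outcome per cell will be g_GABA/(g_GABA + g_gly).
7. We will check for rough agreement with the current fraction near +15 mV, far from both reversals.

Flash duration and averaging window will be fixed and reported, because longer flashes favour GABA. Somatic slopes may still underestimate distal synapses.

The reversal gap is unexplained and not seen by every laboratory, so we will tabulate both reversals for each cell. Where they coincide, current ratios suffice. The pilot data will be described only as current fractions at −70 mV.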